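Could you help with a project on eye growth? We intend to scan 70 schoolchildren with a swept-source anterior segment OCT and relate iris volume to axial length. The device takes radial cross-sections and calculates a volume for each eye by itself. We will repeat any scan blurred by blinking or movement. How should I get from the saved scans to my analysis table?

Inspect the iris root and pupil margin first. In older adults, the CASIA SS-1000's V.7J.8 software trims both even on sharp scans, averaging 7-10% below expert volumes and varying widely by eye. Your children's scans could suffer similarly.

Have two readers independently redraw every slice in about ten eyes, with narrow and wide angles, from pupil margin to ciliary body, then recompute. If the change would affect your analysis and clearly outweighs their disagreement, redraw all 70 children's scans. If their disagreement equals the change, report iris volume as uncertain.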